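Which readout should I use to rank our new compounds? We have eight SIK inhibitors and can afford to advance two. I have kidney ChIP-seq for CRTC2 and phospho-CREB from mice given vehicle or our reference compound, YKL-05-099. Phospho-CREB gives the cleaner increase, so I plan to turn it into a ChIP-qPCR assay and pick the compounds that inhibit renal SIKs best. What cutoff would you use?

Hold off on a cutoff until you have measured serum parathyroid hormone (PTH) and FGF23 from 30 minutes to 24 hours after dosing. YKL-05-099 can raise PTH, which drives CREB phosphorylation, so your ranking might reward hormone release and discard good inhibitors. Not every lab sees this rise, so check one to three hours and your harvest time yourself.

Also run an unrelated inhibitor, such as SK-124, confirming target engagement with unchanged PTH. Rank on a response both drugs share, probably CRTC2 recruitment. PTH blockade can then test whether your phospho-CREB signal is indirect.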